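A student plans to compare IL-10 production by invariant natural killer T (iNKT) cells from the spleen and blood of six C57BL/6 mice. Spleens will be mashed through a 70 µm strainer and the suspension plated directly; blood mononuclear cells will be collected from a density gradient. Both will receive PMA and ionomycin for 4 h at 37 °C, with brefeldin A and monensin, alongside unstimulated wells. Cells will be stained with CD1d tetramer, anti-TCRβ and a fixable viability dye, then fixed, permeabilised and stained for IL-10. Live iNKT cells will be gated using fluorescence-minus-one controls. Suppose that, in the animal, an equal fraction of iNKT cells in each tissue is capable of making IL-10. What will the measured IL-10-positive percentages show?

Equal capacity gives equal percentages only if the cells respond equally well in culture. Both samples receive the same stimulus, and PMA and ionomycin bypass antigen presentation, but the preparations differ. The gradient removes most dead cells and debris from blood, whereas the mashed spleen carries its damaged cells into the wells.

Could that matter when there is a viability dye? The dye excludes dead cells from the analysis, but it cannot undo their effects on living neighbours during four hours of stimulation. Damaged cells release NAD and ATP, and mouse iNKT cells are particularly sensitive to these through ARTC2 and the P2X7 receptor. At 37 °C, this can impair or kill them well within the incubation. IL-10 staining is also dim and confined to a small subset, so a modest loss of production can push a substantial share of producers below the gate. Unstimulated wells and fluorescence-minus-one controls define background and would not reveal these missing positives.

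This bias falls mainly on the spleen, although its size cannot be predicted. The student should put both tissues through the same gradient, keep cells cold where possible, and compare purified and unpurified portions of each spleen.

As planned, the spleen will probably show a lower IL-10-positive percentage than blood, an apparent tissue difference created by sample preparation.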